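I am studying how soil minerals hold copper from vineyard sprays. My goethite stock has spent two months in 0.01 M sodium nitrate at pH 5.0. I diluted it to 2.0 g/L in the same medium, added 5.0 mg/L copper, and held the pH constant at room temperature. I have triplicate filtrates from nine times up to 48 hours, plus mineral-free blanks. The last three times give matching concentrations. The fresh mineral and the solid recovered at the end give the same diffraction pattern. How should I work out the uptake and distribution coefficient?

Data like yours arise as copper binds to hydroxyl sites on the mineral surface. The dissolved concentration drops quickly while many sites are free, then levels off as binding and desorption come into balance.

That picture can fail if the solid becomes another phase during the test and sheds metal it had already bound. The framework ZIF-8 can behave this way with copper, though findings differ among laboratories and its users should check their own time courses. Your goethite was aged in the test medium and has the same diffraction pattern after exposure. There is no such transformation to allow for, so use the standard calculation.

1. Compare the blanks with the copper you added. If they match, losses to walls, filters and precipitation are negligible. Otherwise, account for those losses before crediting them to the mineral.
2. Calculate uptake for every filtrate as q = (C₀ − Cₜ)V/m, where C₀ and Cₜ are the starting and sampled concentrations, V is volume and m is mineral mass. Here, q = (5.0 − Cₜ)/2.0 in mg/g.
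3. Plot q against time to show the approach to the plateau.
4. Average the final three concentrations in each replicate to obtain Cₑ, and put that value into the same formula to obtain qₑ.
5. Calculate the distribution coefficient as Kd = qₑ/Cₑ. This is in L/g, so multiply by 1,000 for L/kg. Make sure that Cₑ exceeds your quantification limit, because error in a small denominator strongly affects the ratio.
6. Report the mean and standard deviation of both quantities across the replicates.

State the pH, electrolyte, mineral dose, starting copper and contact time beside the values. The pH matters most when you compare minerals, because copper adsorption on iron oxides changes steeply with it. You can finish this analysis with the samples you already have.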